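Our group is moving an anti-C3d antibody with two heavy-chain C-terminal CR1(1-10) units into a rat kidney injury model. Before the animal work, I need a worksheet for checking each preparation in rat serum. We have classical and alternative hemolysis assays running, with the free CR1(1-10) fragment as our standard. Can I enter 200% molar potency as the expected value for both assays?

Hemolysis curves reflect how well an inhibitor controls convertases on a red cell surface. Alternative convertases sit on patches of C3b, where one attached CR1 unit can probably help its partner bind nearby. Classical convertases, built on C4b, appear to benefit less. Two units therefore need not mean 200% in both assays.

In human serum, this format gives roughly 600-1200% in the alternative pathway and around 200% in the classical. Those figures are not established for rat serum, so give your worksheet two separate targets and measure them.

Verify that your material is intact and unaggregated. Titrate it beside the monomer at matched serum dilution, reaching both plateaus. For each pathway, calculate R as monomer IC50 divided by fusion IC50, in moles of intact protein. Repeat independently with verified lots, take mean log R plus or minus three standard deviations, and convert back to obtain limits.

If a later preparation loses its alternative-pathway advantage while passing the classical assay, look for clipping. A common 200% target could let that preparation through.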